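At first glance, a stool culture that ends with more acid than its water control must have made that acid. But digested food can bring acid in with it, surviving dialysis for unknown reasons. The control has none of this, so even an acid being consumed can look produced.

My other reading concerned free cysteine. A reagent meant to trap it also draws out cysteine that was reversibly bound to pyruvate, and the reported amount covers both. Each measurement has a second supplier that an ordinary blank never reveals.

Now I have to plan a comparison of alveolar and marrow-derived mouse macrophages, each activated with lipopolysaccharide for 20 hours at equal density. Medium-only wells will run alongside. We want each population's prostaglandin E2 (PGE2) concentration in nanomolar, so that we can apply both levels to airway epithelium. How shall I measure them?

Again a single substance is wanted from samples holding things that the blank doesn't, and any response to those things will be booked as target. For an ELISA, PGD2 and thromboxane could stand where the imported acid and bound cysteine stand, with my medium wells as uninformative as the water control. Both doses could be excessive, and by different factors. A time-zero sample would rescue the fermentation, but my extra lipids form during the incubation.

The known risk is that a supposedly specific PGE2 ELISA can overshoot in activated macrophage supernatants, probably by binding other cyclooxygenase products. The evidence is thin and varies by lab. I'll therefore use liquid chromatography with tandem mass spectrometry, spiking snap-frozen supernatants with 2–3 ng of deuterated PGE2-d4 per mL before extraction and running a standard curve alongside. I'll check ELISA agreement separately for each population, since their lipid mixtures may differ, and convert the mass spectrometry results at 2.84 nM per ng/mL.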